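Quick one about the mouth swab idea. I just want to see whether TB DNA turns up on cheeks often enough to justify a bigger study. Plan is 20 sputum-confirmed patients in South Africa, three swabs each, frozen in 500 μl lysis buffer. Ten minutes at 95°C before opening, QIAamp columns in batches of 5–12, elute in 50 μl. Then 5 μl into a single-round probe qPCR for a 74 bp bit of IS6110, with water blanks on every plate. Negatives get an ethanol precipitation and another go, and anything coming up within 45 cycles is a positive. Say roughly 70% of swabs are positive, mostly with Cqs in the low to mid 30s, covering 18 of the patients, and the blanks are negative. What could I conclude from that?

The main question is whether any step could create a signal rather than merely lose one. Swabs and tube walls retain some DNA, freezing and heating may leave some tough bacilli unbroken, and silica columns recover scarce DNA incompletely. Residual lysis buffer or ethanol can inhibit PCR. All of these lower detection. Heating also denatures and nicks DNA, but a 74 bp target should survive well. Reagents can carry environmental bacterial DNA, but this is unlikely to satisfy an IS6110 probe assay.

Cross-contamination deserves thought because water blanks test only the PCR setup. Cqs in the low to mid 30s suggest roughly a few to a hundred copies per reaction, or ten times that per eluate. Such weak samples are poor sources of carryover, since a stray microlitre from 500 μl would transfer about two copies at most. Explaining 42 positive swabs would require a persistent source, such as cultures or amplicons, that always spared the blanks. That is unlikely with separate work areas, and an unused swab in each extraction batch would check it.

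Retesting only negatives and accepting 45 cycles gives stray signals a second chance, while precipitation adds handling. This could affect a few late calls, but most positives appear well before the cutoff. Even losing several patients would leave the decision unchanged, although first-pass and rescued positives should be reported separately.

The reasonable conclusion is that TB DNA is commonly recoverable from the cheeks of sputum-confirmed patients, and a larger study is justified. Detection would be about 70% per swab and 90% per patient with three swabs, the latter with a 95% interval of roughly 68–99%. The result would not establish viability, specificity or performance in sputum-negative disease, so the next study should include local symptomatic people without TB.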